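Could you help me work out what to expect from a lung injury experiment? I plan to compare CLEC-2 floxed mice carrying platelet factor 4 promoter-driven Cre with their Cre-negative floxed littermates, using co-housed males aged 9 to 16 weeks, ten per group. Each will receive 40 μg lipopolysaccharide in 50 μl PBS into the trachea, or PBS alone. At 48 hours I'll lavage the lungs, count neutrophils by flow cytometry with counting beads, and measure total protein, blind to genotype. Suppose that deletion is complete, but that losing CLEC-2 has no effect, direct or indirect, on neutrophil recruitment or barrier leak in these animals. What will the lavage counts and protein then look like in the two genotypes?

Let's start with what still separates the groups once we assume that losing CLEC-2 does nothing to recruitment or leak. They share the floxed allele, parents, sex and cages, so we are left mainly with the Cre transgene.

Cre can cut at sites resembling loxP, and heavy expression can damage cells. Could that mimic a phenotype? The platelet factor 4 promoter drives it chiefly in megakaryocytes, with some activity in certain leukocytes. Platelets have no nuclear DNA to cut, so we would need enough megakaryocyte damage to substantially change platelet number or function, or enough leukocyte damage to alter the response to a strong challenge. This driver on its own generally leaves platelet production and function essentially normal, and its leukocyte expression is limited. An effect large enough to show above the variation in instillation and lavage recovery is unlikely.

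We might also wonder about blood in the lavage, since platelet CLEC-2 loss can cause blood-lymphatic mixing, mildly reduced platelet counts and some inflammatory bleeding. Those would be worth considering if a real experiment showed a protein difference. But extra plasma crossing into the airspaces for those reasons is an indirect effect on barrier leak, which we have excluded by assumption.

So we expect the two genotypes to look alike. With PBS, both should have few neutrophils, mostly alveolar macrophages, and low protein, roughly 0.1–0.2 mg/ml depending on lavage volume. At 48 hours after lipopolysaccharide, both should show a large neutrophil influx, roughly hundreds of thousands to a few million per lavage, with protein raised perhaps two- to several-fold. We should see a clear treatment effect, overlapping values between genotypes, and no systematic genotype difference in the size of the response.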